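An assay with an entry condition of its own loses the positives that can't meet it. Today's reading offers an example. Protein from endotoxin-free bacteria can pass a test built on the endotoxin receptor and still stimulate immune cells, probably through stray lipoproteins. To be caught, a contaminant has to use that particular receptor.

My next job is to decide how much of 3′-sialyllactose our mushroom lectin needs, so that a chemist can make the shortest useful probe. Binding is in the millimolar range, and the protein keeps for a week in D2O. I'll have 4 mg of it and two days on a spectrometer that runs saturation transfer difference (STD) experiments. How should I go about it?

STD has its entry condition too. Where the contaminant needs the right receptor, a sugar needs a resolved, nonexchangeable proton within about 5 Å of the protein's protons. Galactose gripped through O4 and C6 might offer none, and I'd order too short a probe.

So even a spectrum showing nothing but sialic acid wouldn't make that sugar sufficient. Galactose can stay dark at H3, the linkage position, while forming about 30% of the interface. I'll compare the parent with 6′-sialyllactose and 2-O-methyl-α-Neu5Ac, using 2 mM ligand, 30 µM protein and 2 s saturation at 285 K. If all bind, sialic acid will do. If only the parent does, I'll check by competition and ask the chemist to keep the α2,3-linked galactose.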